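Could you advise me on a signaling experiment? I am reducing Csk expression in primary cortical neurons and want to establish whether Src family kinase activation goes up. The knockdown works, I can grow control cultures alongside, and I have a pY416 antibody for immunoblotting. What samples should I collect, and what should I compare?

Collect a surface-associated fraction along with its starting lysate. Csk loss can activate kinases near the plasma membrane while overall pY416 barely moves, probably because unaffected internal kinase dilutes the change.

Biotinylate intact, chilled neurons with a membrane-impermeable reagent, quench, and extract in Triton with phosphatase inhibitors. Omit SDS so that the kinases remain bound to labeled proteins. Set aside input before streptavidin capture, then blot both fractions together.

Compare pull-down pY416 divided by input pY416 between paired knockdown and control cultures. An increase with unchanged input supports local activation.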